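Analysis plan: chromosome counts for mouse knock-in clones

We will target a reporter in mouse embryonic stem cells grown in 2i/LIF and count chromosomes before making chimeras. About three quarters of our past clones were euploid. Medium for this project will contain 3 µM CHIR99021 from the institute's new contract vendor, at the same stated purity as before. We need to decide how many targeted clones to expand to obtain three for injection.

Clone numbers will await a fresh measurement. In rat ES cells, changing CHIR99021 supplier can double aneuploidy within three passages despite comparable purity and normal growth. That evidence is limited, and its relevance to mice needs testing.

Keeping the working stock frozen, we will divide one karyotyped vial between old and new inhibitor, passage three times, and score about 55 G-banded metaphases each, blind. Adoption requires euploidy meeting our injection threshold and a 95% interval for the difference that excludes an unacceptable drop. We will then expand comfortably more clones than three divided by the chosen medium's euploid fraction.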